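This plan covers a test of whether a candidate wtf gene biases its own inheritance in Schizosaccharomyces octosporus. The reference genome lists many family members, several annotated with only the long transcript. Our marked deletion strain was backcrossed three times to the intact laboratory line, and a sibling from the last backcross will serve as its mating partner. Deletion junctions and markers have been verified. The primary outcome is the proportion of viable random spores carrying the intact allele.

The family members with only the long transcript are probably antidote-only genes, and they have passed through repeated meioses alongside the candidate. Gene conversion could have made one an antidote to its poison. Both siblings could have inherited that allele, hiding drive despite correct junctions and markers. The laboratory evidence for such events is slight and their frequency in this species is unknown, so we will check directly.

**Parental sequences.** Before mating, we will rank paralogs by protein similarity to the candidate's poison, prioritizing close antidote-only copies and retaining imperfect matches. We will amplify these and the target from both actual parents with primers in unique flanks, then Sanger-sequence the entire genes. Band sizes miss substitutions, and short reads may map to the wrong copy. If the list is long, we will use long-read genome sequencing.

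**Allele review.** Each allele will be aligned to its reference, the other parent's allele and the candidate. We will flag copied tracts, especially in the last exon, and changes in repeat count or C-terminal residues.

**Crosses.** A flagged stock will be replaced with a verified one, or the locus will be deleted in both parents. Only a comparison of crosses with and without that allele will establish suppression.

**Estimation.** Transmission T in the suppressor-free cross will give the fraction of unprotected spores killed, k = 2 − 1/T. For a fully effective suppressor, we predict T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting it. We will set p to r if only the intact parent carries it, 1 − r if only the deletion parent does, and 1 if both do. The recombination fraction r will come from driver-bearing spores only. Double heterozygotes should show a shortage of spores lacking both genes.

**Negative result.** Because this screen misses unrelated suppressors, we will test a single integrated copy against empty vector in a divergent isolate before reporting inactivity.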